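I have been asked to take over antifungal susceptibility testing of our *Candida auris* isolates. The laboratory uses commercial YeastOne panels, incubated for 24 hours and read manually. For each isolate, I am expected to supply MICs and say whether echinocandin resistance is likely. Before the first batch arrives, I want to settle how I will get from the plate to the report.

Whenever a caspofungin row is completely pink, I must read the growth at the bottom of the wells. Using a magnifying mirror, I'll find the lowest concentration with about a 50% reduction from the drug-free control and label it as a growth endpoint. Only a row without that reduction gets an off-scale result. Color alone would fail me because wild-type cells can keep metabolizing while inhibited, making their row look like a mutant's.

When caspofungin does turn purple or blue, I'll take the first such well and disregard any pink above it. Anidulafungin, micafungin and fluconazole stay on color endpoints, since reading their growth invites false susceptibility.

My resistance call cannot rest on caspofungin alone. If micafungin or anidulafungin exceeds 0.25 mg/L, I'll suspect an *FKS1* mutation and request sequencing or confirmation.

That cutoff is only a screen with limited support, and estimating growth is subjective and off-label. Before reporting, I want two blinded readers to score both endpoints on sequenced isolates, including some with all-pink rows, alongside reference microdilution from the same suspensions.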